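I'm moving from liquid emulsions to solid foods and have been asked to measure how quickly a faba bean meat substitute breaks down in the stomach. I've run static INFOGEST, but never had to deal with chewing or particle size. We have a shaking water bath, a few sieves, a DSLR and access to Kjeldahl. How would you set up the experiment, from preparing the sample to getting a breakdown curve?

I'd track the solids remaining on a 1 mm sieve. Cook the product consistently, then mimic chewing by mincing to about 2 to 4 mm.

Mix 5 g with 5 mL salivary fluid, then run your usual gastric phase, shaking at 37 °C and rechecking pH. Use separate triplicate tubes for 0, 15, 30, 60 and 120 minutes, plus pepsin-free controls at 120.

Stop each at pH 7, sieve the whole tube with a fixed gentle rinse, and dry the residue at 105 °C to constant weight. Plot percentage of time-zero residue against time, reading off the half-time if reached.

Kjeldahl on the filtrate, minus an enzyme blank, gives protein release, useful because shaking barely grinds. For particle sizes, photograph pieces beside a ruler before drying.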